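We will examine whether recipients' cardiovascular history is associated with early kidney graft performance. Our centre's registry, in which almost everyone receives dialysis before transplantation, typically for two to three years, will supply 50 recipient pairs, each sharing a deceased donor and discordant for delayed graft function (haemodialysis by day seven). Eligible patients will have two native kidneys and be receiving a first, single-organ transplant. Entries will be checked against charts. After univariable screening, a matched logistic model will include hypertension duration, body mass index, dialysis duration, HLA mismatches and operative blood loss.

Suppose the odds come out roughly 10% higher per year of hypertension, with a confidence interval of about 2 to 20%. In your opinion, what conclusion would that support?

Comparing two recipients of the same donor's kidneys holds donor age, cause of death and procurement constant, so the matched model estimates the contribution of differences on the recipient side. The outcome, however, is a need for dialysis, which depends on native as well as graft function.

Could residual native function be hiding slow grafts? To generate this association, it would have to spare an appreciable number of patients dialysis, particularly those with shorter hypertension histories. That is plausible where pre-emptive transplantation is common. Here almost everyone already depends on dialysis, typically for two to three years, so few will retain enough function, and dialysis duration is also in the model.

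The result supports an association between longer recipient hypertension and delayed graft function, independent of the donor and the included covariates. Assuming a log-linear trend, five extra years corresponds to roughly 1.6 times the odds, with an interval of about 1.1 to 2.5. Fifty pairs leave the size imprecise, but hypertension duration is reasonably reported as a risk marker, without claiming causation.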